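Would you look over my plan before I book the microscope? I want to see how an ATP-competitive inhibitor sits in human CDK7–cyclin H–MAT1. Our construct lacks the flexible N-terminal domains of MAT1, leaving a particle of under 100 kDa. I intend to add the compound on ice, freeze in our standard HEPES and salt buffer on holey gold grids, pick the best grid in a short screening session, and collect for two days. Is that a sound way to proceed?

Yes, it is. The concern with a small CDK–cyclin complex is that it can settle into too few orientations on conventional grids, leaving gaps in Fourier space and a smeared map. That can happen with truncated CDK11B–cyclin L2–SAP30BP. Orientation depends on the particle's surface, however, and your construct, with the flexible N-terminal domains of MAT1 removed, is known to behave well in plain buffer.

Incubate with the inhibitor, freeze a few grids, and choose one with thin ice and well-separated particles. During your screening session, run the first 500 or so movies through live 2D classification and 3D refinement as a routine check, then let the collection continue. Some views may be more common than others, which needs no correction as long as Fourier space is filled.

Afterward, classify and refine as usual, and inspect the pocket density before fitting the compound. You have no reason to spend protein or microscope time on additives, support films or tilting. Keep your standard buffer and book the two days.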